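A purified binding protein can melt at the same temperature with or without its true ligand, although binding should stabilise it. It probably still carries ligand from the bacteria that produced it, and repeated dialysis can reveal the missing shift.

Similarly, the little nitrate in a routine legume feed can already repress the genes for the root nodule's oxygen carrier, so further nitrate seems less repressive than it is. In both cases, the control has a head start on the treatment.

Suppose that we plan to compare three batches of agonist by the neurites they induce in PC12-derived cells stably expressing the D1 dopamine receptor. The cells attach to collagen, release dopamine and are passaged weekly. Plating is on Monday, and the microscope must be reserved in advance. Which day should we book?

The timetable depends on securing an unstimulated control. Like the carried ligand or the feed's nitrate, the cells' dopamine probably acts before anything is added. Even selected lines grow neurites unprompted, so good batches could look feeble. Unlike the protein, however, cells can replenish what is washed away, and the schedule must allow for two treatments.

Maintain the stock in the antagonist haloperidol at 10 µM, including at Monday's plating. On Tuesday, wash thoroughly and add agonist or vehicle, each with 10 µM reserpine to deplete dopamine. Book Thursday or Friday, 48–72 hours later, and subtract the reserpine-plus-vehicle outgrowth from each batch's result.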